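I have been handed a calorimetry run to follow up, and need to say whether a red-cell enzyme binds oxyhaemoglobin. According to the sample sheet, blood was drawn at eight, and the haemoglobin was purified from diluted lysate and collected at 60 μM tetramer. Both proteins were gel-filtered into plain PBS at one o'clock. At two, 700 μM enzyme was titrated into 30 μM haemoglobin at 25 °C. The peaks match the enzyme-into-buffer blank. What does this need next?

I would distrust a flat trace if the oxyhaemoglobin had stood overnight at millimolar concentration without reductant, since that can abolish binding, probably through oxidation. This batch was fresh, dilute and used an hour after gel filtration, so I have no reason to remake it with β-mercaptoethanol. I will record no detectable binding heat at 25 °C and carry on normally. Next I will repeat at 15 °C with a matching blank, in case the binding enthalpy is near zero, and then check the negative by pull-down.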